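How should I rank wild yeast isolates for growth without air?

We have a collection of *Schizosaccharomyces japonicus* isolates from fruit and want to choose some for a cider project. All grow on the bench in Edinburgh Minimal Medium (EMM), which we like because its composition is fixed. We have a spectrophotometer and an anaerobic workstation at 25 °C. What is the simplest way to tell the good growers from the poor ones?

Most people would move bench cultures into anaerobic EMM and rank the next day's optical densities. That can reward lipids stored in air, and a poor score might reflect the medium. The species grows anaerobically without sterol supplements, and can approach aerobic speed in EMM at 37 °C, but reports on EMM conflict and the cause is untested. Check it at 25 °C before screening.

Take a laboratory wild type and a few isolates through an anaerobic preculture to the end of exponential phase, in both EMM and yeast extract with supplements (YES). Reinoculate each into its own oxygen-purged medium and follow growth, with aerobic counterparts. Include *S. pombe*, which should stall if oxygen is excluded.

Failure confined to anaerobic EMM means you should screen in YES or in buffered, supplemented yeast nitrogen base, the tested defined option. Confirm that your choice suits these isolates.

Keep the anaerobic preculture in the full screen, and rank by the exponential slope of ln(OD) against time. Verify close calls by counting cells, since anoxia changes their dimensions.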